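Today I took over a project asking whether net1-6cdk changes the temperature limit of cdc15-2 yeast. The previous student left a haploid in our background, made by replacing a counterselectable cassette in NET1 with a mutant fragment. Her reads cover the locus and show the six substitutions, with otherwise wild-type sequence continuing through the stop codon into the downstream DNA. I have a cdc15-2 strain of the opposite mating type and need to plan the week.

Do I need to remake this allele first? I would if it encoded an epitope fusion, because a tag can act together with the substitutions and reverse an interaction without affecting a tagged wild-type control. Her reads show that Net1 ends at its own stop and carries only the intended changes, so that cannot happen here.

I will mate the strains today, germinate spores at 23°C, and genotype them. Then I will spot several double mutants beside single-mutant siblings at temperatures on both sides of the cdc15-2 limit.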